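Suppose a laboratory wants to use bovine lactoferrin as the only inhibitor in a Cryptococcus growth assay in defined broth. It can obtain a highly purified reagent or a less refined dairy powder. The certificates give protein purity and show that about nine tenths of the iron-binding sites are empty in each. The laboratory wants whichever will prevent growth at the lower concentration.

**1. Can the certificates settle the choice?**

They cannot. Iron does matter, since filling about 70% of an active powder's sites abolishes its measurable activity alone. Yet a highly purified product can remain roughly eightfold weaker than a powder after identical iron removal, for reasons still unknown. The evidence covers too few products to make purity a sign of weakness.

**2. What should be measured first?**

Determine both minimum inhibitory concentrations (MICs) side by side, with replicates, in the laboratory's own strain and broth. Measurable values that agree within replicate variation mean that either lot can be recorded and used.

**3. What should follow a clear disagreement?**

Make untreated, iron-depleted and iron-loaded portions of both. Recheck protein, because dilution during dialysis can resemble lost activity, and measure iron by ICP-MS. Test all six together. If depletion brings the weaker product level, that points to iron. If the gap survives at similarly low saturation, some other, unidentified difference is indicated. The laboratory should adopt the lot with the lower measured MIC.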